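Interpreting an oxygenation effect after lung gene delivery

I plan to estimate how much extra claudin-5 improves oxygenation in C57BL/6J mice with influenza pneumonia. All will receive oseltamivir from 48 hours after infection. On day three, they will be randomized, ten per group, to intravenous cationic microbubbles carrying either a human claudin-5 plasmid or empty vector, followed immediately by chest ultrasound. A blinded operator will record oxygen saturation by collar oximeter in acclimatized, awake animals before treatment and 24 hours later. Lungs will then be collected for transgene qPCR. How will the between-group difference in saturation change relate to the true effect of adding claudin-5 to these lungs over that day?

Both of your groups receive virus, oseltamivir, plasmid DNA, bubbles and ultrasound, so inflammation or leak caused by delivery is shared. What remains is whether the protein and the methods work as intended in these particular lungs.

One concern is that human claudin-5 might behave differently in a mouse. It would have to traffic poorly or fail to pair with mouse junction proteins to distort the answer much. The two proteins are roughly 90% identical, with closely conserved extracellular loops and a conserved tail motif for binding ZO-1, so a substantial mismatch is unlikely.

Ultrasound delivery was developed in soft tissues, and it relies on a continuous watery path for sound. Healthy lung lacks that path because air reflects the beam. By day three of influenza pneumonia, however, flooded and consolidated regions should provide it, and these are the regions contributing to shunt. Lesions behind aerated lung may be missed, which limits the dose delivered without biasing the comparison.

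Pulse oximetry was likewise developed on human fingers, and it needs a clean pulsatile light signal. Your mice have dark fur, fast pulses and a tendency to move. A mouse collar sensor on a clipped neck in acclimatized animals handles these reasonably well, and stable individual offsets largely cancel in the change from baseline. To create a false benefit, the remaining error would have to differ by plasmid, and there is little reason for that.

I would expect the between-group difference to be a fair estimate of the true effect of the delivered claudin-5 on saturation over that day, without a substantial bias in either direction. Any benefit may appear as a smaller decline, since the pneumonia is still developing and expression takes hours to build. Include DNase treatment and a no-reverse-transcriptase control in the qPCR so that residual plasmid is not counted as expression.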